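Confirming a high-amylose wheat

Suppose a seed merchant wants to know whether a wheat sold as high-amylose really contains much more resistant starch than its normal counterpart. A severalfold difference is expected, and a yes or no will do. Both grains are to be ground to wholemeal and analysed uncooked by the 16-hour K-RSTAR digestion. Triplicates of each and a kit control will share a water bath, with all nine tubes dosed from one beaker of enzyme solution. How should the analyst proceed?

Wholemeal comparisons need special care when they span lots of pancreatic α-amylase, since a lot change can double a flour's reading without disturbing the kit control. Here, one solution supplies every tube, so no lot difference separates the wheats. High-amylose wheat reads several times higher than its normal counterpart within a lot, and the ordinary procedure will answer the question.

1. Mill both grains in the same way, mix each meal thoroughly and determine its moisture content.
2. Weigh three portions of about 100 mg from each meal and from the control, noting the exact masses.
3. Prepare the α-amylase and amyloglucosidase solution as the kit directs, and enter the lot on the worksheet. Add it to the tubes and shake them at 37 °C for 16 hours.
4. Stop the digestion with ethanol and centrifuge. Wash the pellets twice with 50% ethanol to remove the digested material.
5. Dissolve the pellets in 2 M potassium hydroxide, stirring in an ice bath. Add the specified acetate buffer, then convert the dissolved starch to glucose with amyloglucosidase.
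6. Dilute as needed, develop the colour with the glucose reagent, and read at 510 nm against a reagent blank, alongside the glucose standard.
7. Calculate the total glucose released from each pellet. Resistant starch, as a percentage of dry matter, is 100 × 0.9 × glucose mass ÷ dry sample mass. The factor 0.9 converts free glucose to starch.
8. Check that the control is on target and that the replicates agree, then compare the two means.

There is no need to obtain a second lot, because the merchant has not asked for an exact ratio. If the candidate reads several times higher than the normal wheat, report that it has the expected large increase in resistant starch.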